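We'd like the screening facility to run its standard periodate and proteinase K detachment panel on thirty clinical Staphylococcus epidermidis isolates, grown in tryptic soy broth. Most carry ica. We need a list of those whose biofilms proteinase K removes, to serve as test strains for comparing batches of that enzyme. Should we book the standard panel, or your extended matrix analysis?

Panels like this invite conclusions from wells where nothing comes off, although a chemically altered polymer may still be doing its job. Periodate can leave biofilms standing that need the polysaccharide PNAG, probably because it doesn't break the chains. Experience differs among labs, so anyone classifying matrices should check against the PNAG-cleaving enzyme dispersin B.

Some of your isolates may well behave that way. To do harm, though, the periodate result has to enter the decision, and yours rests wholly on the protease wells. Hidden PNAG dependence would move no isolate on or off your list.

Book the standard panel. We'll apply proteinase K at 100 µg/ml for two hours at 37°C, and list isolates whose removal, relative to buffer, clearly exceeds replicate variation. Those that also resist periodate will be labelled "protein contributes; PNAG undetermined, possibly mixed".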